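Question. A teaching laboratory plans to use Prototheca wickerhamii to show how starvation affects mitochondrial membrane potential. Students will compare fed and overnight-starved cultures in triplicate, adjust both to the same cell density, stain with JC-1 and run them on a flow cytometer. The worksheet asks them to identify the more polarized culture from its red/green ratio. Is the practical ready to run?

Model answer. Starved cultures will contain fewer cells, but matching the densities removes that source of unequal staining.

The weakness is that two unknowns are compared on a scale that nobody has checked in this organism. Such a comparison can show that samples differ, but only a reference in a known state shows what the difference means. Fed and starved cells are both unknowns, so the whole class could agree and still name the wrong culture.

The practical is not ready. Limited evidence shows that the uncoupler CCCP can raise the JC-1 ratio in P. wickerhamii, for unexplained reasons, mimicking hyperpolarization. The instructor should add vehicle and a CCCP series under identical staining conditions, with unstained cells for background. Students should examine these first. If CCCP clearly lowers the ratio, the conventional reading is provisionally supported. If not, the worksheet should accept only that starvation may have perturbed the mitochondria, with no direction assigned and no inversion of the scale.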